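A yeast geneticist would naturally assume that a tag shared by mutant and control cancels out. Yet a fluorescent tag on the wall-building enzyme Bgs1 partly repairs division in cells lacking the anchoring protein Pxl1. Normal cells have nothing to repair, so Pxl1's importance is underestimated.

In zebrafish embryos, a guide RNA steers a fluorescent protein to a chosen transcript. A dye on the guide's protein-binding end can abolish that labeling, probably by disturbing folding or recognition. In both cases, an addition meant only to report changes its carrier's performance.

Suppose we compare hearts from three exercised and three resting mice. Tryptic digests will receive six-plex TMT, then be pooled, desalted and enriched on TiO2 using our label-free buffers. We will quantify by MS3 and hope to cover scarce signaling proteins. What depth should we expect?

TMT is the reporting addition, and sticking to TiO2 is the performance at stake. The parallels cannot give the direction, but labeled phosphopeptides tend to escape capture, so suspect shallower coverage. Unlike the yeast strains, pooled channels suffer equally, leaving sensible ratios while scarce sites vanish. Nor can this label simply be moved.

1. Measure recovery in a pilot, comparing TMT-labeled standards added before and after enrichment.
2. If it is poor, try Fe3+-NTA tips, where the usual 6% acetic acid can also lose labeled phosphopeptides.
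3. Load those tips in aqueous 0.5% acetic acid, about pH 3. Do not transfer this recipe to TiO2.
4. Measure recovery again before committing the hearts.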